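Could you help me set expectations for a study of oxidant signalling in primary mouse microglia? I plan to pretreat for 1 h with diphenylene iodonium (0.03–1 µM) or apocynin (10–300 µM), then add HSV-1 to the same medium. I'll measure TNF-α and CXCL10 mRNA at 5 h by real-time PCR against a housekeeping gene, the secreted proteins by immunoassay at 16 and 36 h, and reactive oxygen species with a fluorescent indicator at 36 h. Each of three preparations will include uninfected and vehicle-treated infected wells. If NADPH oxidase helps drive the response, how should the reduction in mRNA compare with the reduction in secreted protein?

The two readouts cover different periods. Message at 5 h is a snapshot of early induction, whereas protein at 16 and 36 h reflects accumulated secretion. Later oxidase-independent signalling could let treated cells catch up, while reduced TNF-α translation or shedding could deepen the protein effect. Since the inhibitors remain in the medium and diphenylene iodonium acts essentially irreversibly, these effects are more likely to alter the size of the reduction than to abolish it.

Apocynin's reputation as an oxidase inhibitor comes from neutrophils, whose abundant myeloperoxidase converts it to active forms. Cultured microglia have much less of this enzyme, so low doses may do little, and effects near 300 µM may include oxidant scavenging. A weak apocynin response would therefore not exclude the oxidase. This affects potency and attribution, but applies to message and protein alike.

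Diphenylene iodonium also inhibits mitochondrial flavoproteins, which matters more in microglia over 36 h than in a brief assay on glycolytic neutrophils. Cell loss would lower secreted protein while sparing normalised mRNA. That is mainly a concern at the top dose and last time point, where a viable cell count would show whether it is large enough to matter.

If NADPH oxidase contributes, both mRNA and protein should fall dose-dependently, by broadly comparable but not identical fractions, most clearly with diphenylene iodonium. Protein at 16 h should track the message best, and suppression may be smaller by 36 h. Each should be expressed as a percentage of the vehicle-treated infected response above uninfected baseline. Lower oxidant signal at 36 h would be supportive, although firm attribution to the oxidase would need genetic confirmation, such as NOX2-deficient cells.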